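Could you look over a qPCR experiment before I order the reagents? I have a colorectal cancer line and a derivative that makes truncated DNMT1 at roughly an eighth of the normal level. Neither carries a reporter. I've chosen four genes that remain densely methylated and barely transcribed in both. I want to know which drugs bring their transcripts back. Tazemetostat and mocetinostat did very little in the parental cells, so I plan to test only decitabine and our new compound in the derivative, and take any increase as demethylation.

Put both histone-directed drugs back in, and collect DNA as well as RNA. Your genes may be methylated yet primed in the derivative. DNMT1 helps recruit repressors such as EZH2 and HDAC1/2, and scarce, truncated protein may maintain methylation while recruiting them poorly. Carrying over the parental result could underestimate induction by about an order of magnitude, and could lead you to mislabel your compound.

1. Check which interaction regions the truncation removes, since you already know that abundance is low. Quiet baseline transcription cannot exclude priming.
2. Treat both lines side by side for 72 hours with vehicle and single-agent dose series of all four compounds. Start around 1 µM for tazemetostat and 300 nM for mocetinostat. Split each harvest for RNA and DNA.
3. For each gene, calculate ΔCt as target Ct minus the Ct of a stable reference. Fold induction is 2^(vehicle ΔCt − treated ΔCt), using the same line's vehicle. If the vehicle transcript is undetectable, report a lower bound.
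4. Bisulfite-sequence the promoters. This is the step that decides your interpretation. In the derivative, expect decitabine to give the strongest induction, with methylation loss. Expect the histone-directed drugs to give clear induction with methylation unchanged. Call your compound hypomethylating only if methylation falls.
5. Where several genes rise without demethylation, run promoter ChIP. Look for H3K27me3 loss after tazemetostat and H3K27ac gain after mocetinostat, both stronger in the derivative, and see whether your compound resembles either.
6. If you later need an assay more selective for demethylation, consider a UHRF1-hypomorphic counterscreen, where histone-directed drugs should do much less.

These expectations rest on one truncated allele in one cell background, and fold changes vary by locus, so rely on your own calibration. The recruitment explanation is also unproven. You could probe it by restoring full-length DNMT1 and seeing whether the sensitivity fades.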